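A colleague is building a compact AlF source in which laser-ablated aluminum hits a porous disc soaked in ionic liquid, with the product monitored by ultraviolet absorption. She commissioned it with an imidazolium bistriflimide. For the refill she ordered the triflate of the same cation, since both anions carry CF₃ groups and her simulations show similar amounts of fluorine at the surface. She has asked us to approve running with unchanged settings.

The refill could cost her nine tenths or more of her AlF. With ablated aluminum, the anion can change the yield over tenfold even when fluorine is similarly exposed, and absorption detection cannot recover missing molecules. She should design around a measured response for each anion. As starting values, multiply the bistriflimide absorbance by 0.07–0.10 for triflate, or by 0.9–1.3 for tetrafluoroborate, which performs well despite exposing much less fluorine. These factors come from one apparatus, so she should alternate the old and new liquids at identical fluence before committing.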